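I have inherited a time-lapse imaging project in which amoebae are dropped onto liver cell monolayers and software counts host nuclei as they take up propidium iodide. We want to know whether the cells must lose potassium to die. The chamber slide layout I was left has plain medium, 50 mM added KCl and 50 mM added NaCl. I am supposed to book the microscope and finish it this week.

This layout assumes that sodium does nothing. Yet 50 mM NaCl, or even choline chloride, can block most amoebic killing. Two nearly dark chambers would look like nonspecific protection even if potassium were several times more potent. Counting nuclei won't remove that ceiling, so I need whole curves and a multiwell plate.

I'll run KCl, NaCl and choline chloride in doublings from about 1.5 to 50 mM added, plus potassium sulfate at half those molarities, and note the basal potassium. Salts go in just before the amoebae, and I'll score the one-hour frame. Matching wells without amoebae give me backgrounds to subtract and reveal harmful doses to drop.

With killing in plain medium set to 100%, I'll fit each salt's half-inhibitory cation concentration (IC50). I can claim selectivity if both control-to-KCl ratios are reliably above one and sulfate tracks KCl. Evidence for control protection covers few cell types, so my curves must establish it here.

The amoebae see the salt too, so I'll need host channel knockdown before claiming a host mechanism.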